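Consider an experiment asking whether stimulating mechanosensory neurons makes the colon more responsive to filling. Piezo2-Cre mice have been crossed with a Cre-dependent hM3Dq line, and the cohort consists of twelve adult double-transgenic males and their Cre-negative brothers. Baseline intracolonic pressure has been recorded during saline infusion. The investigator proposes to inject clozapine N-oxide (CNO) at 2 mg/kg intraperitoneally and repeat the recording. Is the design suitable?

Every animal in this cohort is male, and that decides whether the cross can be used. In females expressing hM3Dq throughout the Piezo2 lineage, ordinary CNO doses cause labored breathing or death, possibly by activating lung afferents. Neither dose reduction nor intrathecal injection has provided a usable window, so work in females requires restricting the receptor to colonic afferents from the outset. Males of the same cross tolerate 1–3 mg/kg intraperitoneally, and the proposed dose lies within that range. The design can go ahead as written.

Give 2 mg/kg to both genotypes and watch the animals as after any injection. Repeat the recording within one to two hours, keeping the infusion rate and the delay constant. Calculate each animal's change in pressure amplitude from baseline, then compare those changes between genotypes. The Cre-negative brothers account for repeated infusion and for any effects of CNO that do not depend on the receptor. A larger rise in the double-transgenic mice supports sensitization by Piezo2-lineage neurons, and the conclusion should be reported as applying to males.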